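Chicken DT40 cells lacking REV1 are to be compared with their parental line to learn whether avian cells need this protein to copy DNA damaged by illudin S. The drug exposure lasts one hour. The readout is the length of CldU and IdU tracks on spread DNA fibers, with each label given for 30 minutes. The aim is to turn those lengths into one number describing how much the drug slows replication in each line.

Track length equals average fork speed multiplied by pulse time. With equal pulses, median IdU length divided by median CldU length therefore estimates relative speed.

That speed reflects only damage already present. Illudin S needs activation, and its effect builds for hours after washout, so immediate labeling can give a ratio near one even in defective cells.

Hence the order must be CldU, drug, washout, about three hours in plain medium, then IdU. Medians do not require touching tracks, so sacrifice contiguity. Because activation varies, pilot gaps of zero, one and three hours in DT40 with a known tolerance-deficient control.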